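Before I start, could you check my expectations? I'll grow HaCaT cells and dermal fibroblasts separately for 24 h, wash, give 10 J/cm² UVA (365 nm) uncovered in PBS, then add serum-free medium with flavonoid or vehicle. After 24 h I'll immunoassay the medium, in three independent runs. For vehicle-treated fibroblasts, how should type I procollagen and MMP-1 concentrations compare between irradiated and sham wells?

UVA at 365 nm acts mainly by exciting cellular chromophores that generate reactive oxygen species. In fibroblasts, these activate MAP kinases and AP-1, which drives MMP-1 transcription. The same stress dampens TGF-β/Smad signalling, which normally sustains type I collagen synthesis. Both proteins are secreted, so fresh medium collected after 24 h should reflect those changes. Irradiating in PBS avoids photosensitisers such as riboflavin in the medium, and your HaCaT cells are grown separately, so they can't contribute.

I do wonder about having the lids off, since evaporation could concentrate the PBS. But at, say, 5–10 mW/cm², your dose takes roughly 15–35 minutes, and normally filled wells should lose only a small fraction of their liquid. You then replace the PBS anyway, so that loss won't concentrate the samples you assay.

So I'd expect lower type I procollagen and higher MMP-1 in the irradiated vehicle wells than in the shams. Fibroblasts usually survive 10 J/cm² well, and although the size of each change will depend on donor and passage, those are the directions to look for in your three runs.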